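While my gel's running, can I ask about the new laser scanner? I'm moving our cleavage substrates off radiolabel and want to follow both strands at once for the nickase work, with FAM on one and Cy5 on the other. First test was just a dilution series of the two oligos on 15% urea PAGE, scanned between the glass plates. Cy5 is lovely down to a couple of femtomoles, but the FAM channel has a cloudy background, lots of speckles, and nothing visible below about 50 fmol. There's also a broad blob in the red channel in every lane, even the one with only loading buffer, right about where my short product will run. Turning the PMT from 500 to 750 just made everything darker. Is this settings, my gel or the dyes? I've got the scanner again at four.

It's probably your plates and loading dye, and both are fixable by four. The red blob is almost certainly bromophenol blue or xylene cyanol, which fluoresce in the Cy5 channel, hence its appearance with loading buffer alone. Load in 95% formamide with 10 to 20 mM EDTA and no dye, and put the blue tracker in a spare outside lane. A little Orange G is fine if you need to see the samples going in.

The FAM haze is most likely glass autofluorescence, which is much worse under blue excitation, and the speckles are usually dust, lint or dried urea. Raising the PMT amplifies all of that along with your bands, so everything just gets darker.

At four, scan the gel between its plates, then take it out and rescan at the same settings directly on the clean stage with a little water underneath. Change the focus from the plate offset, often +3 mm, to the stage surface. If the haze goes, it was the glass, and you can either keep scanning bare gels or buy low-fluorescence plates. Rinse the gel briefly, use powder-free gloves, and avoid paper towels, whose fibres fluoresce. Check that FAM is using the 473 or 488 nm laser with a bandpass filter around 520 to 530 nm. Start at 500 V and 100 µm pixels, keeping the strongest band below saturation.

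If the bare gel is still cloudy, make the next with fresh, filtered solutions. If the background clears but FAM stays faint, check the oligo's absorbance at 495 versus 260 nm at pH 8 or above for poor labelling or bleaching. Keep the gel in TBE and skip any acid fixation left over from your radiolabel routine, since acid quenches FAM.

Expect FAM to remain somewhat less sensitive than Cy5, so put Cy5 on the strand where you need to detect the weakest nicking. If you still need more, replace FAM with Cy3, provided you have a green laser.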